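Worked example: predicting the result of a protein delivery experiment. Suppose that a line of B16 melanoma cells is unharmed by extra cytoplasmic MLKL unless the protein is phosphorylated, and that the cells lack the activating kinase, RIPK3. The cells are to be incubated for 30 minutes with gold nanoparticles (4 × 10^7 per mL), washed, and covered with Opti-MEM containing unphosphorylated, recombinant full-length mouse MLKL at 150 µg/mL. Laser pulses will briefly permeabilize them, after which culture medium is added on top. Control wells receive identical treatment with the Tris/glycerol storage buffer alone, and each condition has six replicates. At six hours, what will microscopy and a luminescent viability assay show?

Getting MLKL into these cells is not enough to kill them on your assumptions. The protein arrives unphosphorylated, and there is no RIPK3 to activate it, so any extra death would need another route.

One candidate is the MLKL left outside, since you add medium without washing it away. At roughly 54 kDa, 150 µg/mL is about 3 µM before dilution, which would be plenty for a potent membrane-lysing protein. However, full-length, unphosphorylated MLKL holds its membrane-disrupting domain in an inhibited state. That domain also prefers phosphoinositides on the inner leaflet, whereas the outer surface of a healthy cell offers few suitable lipids. The laser pores give brief access to the inside, but they reseal within seconds to minutes, and protein that enters is still inactive. Appreciable killing from outside would need both a substantial active fraction and a suitable surface to bind, so it is unlikely here. If unexpected death did appear, MLKL without laser treatment would be the useful check.

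The procedure itself is a more realistic source of damage. Nanoparticle-mediated permeabilization can kill some cells, and Tris and glycerol may add stress. Your controls receive the same particles, pulses and buffer, though, so this should lower both groups similarly. It would obscure the comparison only if it destroyed most of the cells, which is not expected at ordinary delivery settings.

At six hours, you should see essentially the same picture in both groups: mostly adherent cells of normal appearance, with a similar minority rounded or dead from the treatment. There should be no MLKL-specific increase in swelling or membrane rupture. The luminescent viability signal should be close to 100% of the buffer control, although both may sit somewhat below untreated cells.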